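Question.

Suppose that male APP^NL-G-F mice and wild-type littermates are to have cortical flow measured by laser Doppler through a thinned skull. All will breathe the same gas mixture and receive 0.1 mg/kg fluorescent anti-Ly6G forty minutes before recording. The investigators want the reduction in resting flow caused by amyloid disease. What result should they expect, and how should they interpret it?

Model answer. A native property is being inferred from subjects that all carry a probe on a functioning component. Equal exposure cancels only if the response is equal, and a probe that eases a defect chiefly affects the defective group. In yeast, a tagged fragment used to trace prion aggregates can hide a mutation's effect on their size, possibly by helping them fragment.

Here the probe binds neutrophils, which lodge in capillaries. Roughly 5% of capillaries are blocked in the model, about ten times the wild-type fraction, so the model has far more to gain. Expect lower flow in the model, but probably by less than its true deficit.

Although it does not deplete neutrophils, this dose can raise flow in amyloid mice alone, probably by weakening adhesion. Other laboratories' findings are mixed, so the investigators should record before and after injection in both genotypes, with vehicle controls, and report the pre-injection deficit.

Any deficit d measured only after labelling needs calibration in age-matched mice. With antibody-evoked fractional rises a in the model and w in controls, the untreated deficit is approximately 1 − (1 − d)(1 + w)/(1 + a). They must measure these rises themselves.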